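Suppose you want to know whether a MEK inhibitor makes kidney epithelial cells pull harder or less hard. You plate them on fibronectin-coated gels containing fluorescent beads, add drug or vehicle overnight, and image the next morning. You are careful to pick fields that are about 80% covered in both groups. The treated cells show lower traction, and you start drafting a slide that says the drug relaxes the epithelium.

Repeat that comparison at 80% coverage and at full closure, with all four conditions side by side. Why? Your control can lose around two thirds of its traction as the gaps close. If treated cells sit unchanged between those levels, your answer flips, however carefully you matched the fields. Take the log of treated over control at each coverage, and estimate the difference with a confidence interval across experiments. Then plot the absolute tractions and ask who moved. We have little evidence on how widespread this is, so check your own cells.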